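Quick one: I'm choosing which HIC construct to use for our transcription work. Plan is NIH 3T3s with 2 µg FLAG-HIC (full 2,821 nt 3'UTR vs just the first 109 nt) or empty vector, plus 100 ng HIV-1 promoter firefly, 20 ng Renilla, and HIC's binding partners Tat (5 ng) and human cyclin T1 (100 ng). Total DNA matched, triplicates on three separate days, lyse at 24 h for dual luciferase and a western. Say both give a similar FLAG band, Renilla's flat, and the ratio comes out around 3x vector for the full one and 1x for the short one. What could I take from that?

Removing most of a 3'UTR can increase protein output, and excess HIC could conceivably sequester cyclin T1 or Tat and cancel an activation. That explanation needs the short construct to make substantially more protein, enough to erase a threefold effect. Similar FLAG bands from the same experiment argue directly against it, provided the exposure is unsaturated and loading is comparable. They also exclude the opposite explanation, that the short construct simply fails to express.

A ratio can also mislead if its denominator moves, but flat Renilla places the change in the firefly signal and argues against a general difference in transfection or cell health. Matching DNA by mass gives somewhat more copies of the shorter plasmid, but that modest difference has evidently not produced a protein imbalance and is unlikely to abolish activation.

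The supported reading is that sequence beyond the first 109 nt of the 3'UTR is needed for the roughly threefold stimulation of the HIV-1 reporter under these conditions, and that HIC protein at this level is not sufficient. The full-length construct is therefore the one to use for studying this activation, with the short one as a protein-matched inactive comparison. Activity residing in the RNA itself is the leading explanation, although these constructs do not show whether the protein is also required. A 3'UTR-only construct, or a full-length version with the reading frame disrupted, would settle that, and omitting Tat would show whether the stimulation depends on it.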